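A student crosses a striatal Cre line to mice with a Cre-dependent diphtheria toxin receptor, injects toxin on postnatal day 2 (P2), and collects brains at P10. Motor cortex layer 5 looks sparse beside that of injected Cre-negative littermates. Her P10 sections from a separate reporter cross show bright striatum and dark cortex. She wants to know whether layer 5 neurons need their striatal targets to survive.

**Does dark cortex exclude direct killing?**
No. Recombination is permanent, but fluorescence can fade, and very little receptor makes a neuron vulnerable.

**Which reporter sections does she need?**
She needs cortex from P2, when the toxin was given. Even faint layer 5 label then makes those neurons possible direct targets.

**Would a clean P10 death stain reassure her?**
It should not. Unintended death can peak five or six days after dosing and then disappear. That timing rests on limited evidence from one driver, so she should stain brains from every day through P10.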